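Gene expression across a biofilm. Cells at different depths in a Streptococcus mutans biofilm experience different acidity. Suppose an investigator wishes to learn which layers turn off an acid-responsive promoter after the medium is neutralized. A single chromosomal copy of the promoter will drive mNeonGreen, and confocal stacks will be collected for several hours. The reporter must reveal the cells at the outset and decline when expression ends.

Try the species' own ssrA tag ending in LDD first, alongside untagged and promoterless controls. In a strain of the related S. pyogenes, the conventional ASV ending leaves single-copy mNeonGreen barely visible by widefield microscopy. LDD preserves visibility without being stable, and cultures lose about half their fluorescence within three hours of translation arrest.

S. mutans biofilms need their own test. Block translation and compare stacks at zero and three hours, matching depth and pH. Where LDD cells fade substantially, remain above background and untagged cells change little, proceed to a trial neutralization.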